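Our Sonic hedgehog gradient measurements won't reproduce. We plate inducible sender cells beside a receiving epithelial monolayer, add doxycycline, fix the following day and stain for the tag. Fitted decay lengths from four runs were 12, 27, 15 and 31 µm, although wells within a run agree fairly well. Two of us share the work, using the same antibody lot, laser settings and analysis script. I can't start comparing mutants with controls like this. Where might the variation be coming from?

My best bet is a difference in how you each plate or time the cultures. Your values roughly form two pairs, 12 and 15 versus 27 and 31, so first check whether they sort by person, though four runs can only give a hint.

1. Induction may differ, since "the following day" could mean 16 or 28 hours. Fix at a set time and use single-use doxycycline aliquots.
2. Cell density changes both cell size and the sender boundary. Count cells, standardise the time from plating to induction, and replot existing gradients in cell diameters.
3. Medium handling can redistribute released Shh. Match the volume and serum lot, and leave plates undisturbed after induction.
4. Fixation and washing alter background, which can shift a fitted decay length substantially. Match protocols and subtract a no-doxycycline control in every run.

Before plating again, overlay the four profiles, background subtracted and normalised at the boundary. If they coincide, check the fit's baseline and window.

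Otherwise, each plate and induce from one cell suspension on the same day, then swap half the wells for fixing and staining. That separates culture from processing. If some variation persists, put wild type on every mutant plate and compare within runs, using at least three independent runs.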